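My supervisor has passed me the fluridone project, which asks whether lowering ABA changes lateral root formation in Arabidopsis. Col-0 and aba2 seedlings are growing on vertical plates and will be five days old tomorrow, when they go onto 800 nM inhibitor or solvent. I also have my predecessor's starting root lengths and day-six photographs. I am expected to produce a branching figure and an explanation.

Tomorrow's essential job is marking every tip. Fluridone should increase laterals on the root already there and sharply reduce them on whatever grows next. Whole-root density would confound both with poor elongation, yet calling a higher value an artefact would be wrong too. Totals can balance out, and new growth alone omits the induction.

I will image daily because the physiology shifts. Root auxin rises during the first day, apparently driving the extra laterals. Growth inhibition deepens after roughly two and a half days, and tip auxin signalling falls below controls near day six. Those timings rest on one plate setup, so I must check ours.

On day three or four, I will count emerged laterals on each side of the mark and report counts and lengths beside the equivalent solvent zones. That is my main figure, since an increased upper count involves no denominator. Starting lengths will give approximate boundaries for the old photographs. Staging primordia can separate initiation from faster emergence.

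For overall density, I will use emerged laterals divided by the distance from the root–shoot junction to the youngest emerged lateral, leaving out the bare tip.

Then I can address cause. I will add back ABA and GR24, and treat aba2 and a strigolactone mutant. I expect wild-type responses and no restored elongation, which would argue against either hormone being the main cause. Auxin needs sampling within 24 hours, in roots alone, because shoots should show no rise. Auxin mutants may help, although their resistance is established mainly for elongation.

For specificity, norflurazon should reproduce the pattern, or a resistant phytoene desaturase should suppress it.

Finally, I will try about 20 µM retinal, looking for reversal in both zones and measuring elongation by day two, before that rescue fades. Retinal depletion and its control of auxin breakdown are unproven, so I will claim neither. Any seedlings germinated on fluridone stay out of this analysis, since they have no pre-treatment root.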